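Seeing mouse dentate neurons grow more active over weeks of training, a hasty reader would credit learning. Yet a strongly expressed, slow calcium indicator makes these cells more excitable by itself, possibly by buffering calcium. A reporter can change what it reports.

**Exercise.**

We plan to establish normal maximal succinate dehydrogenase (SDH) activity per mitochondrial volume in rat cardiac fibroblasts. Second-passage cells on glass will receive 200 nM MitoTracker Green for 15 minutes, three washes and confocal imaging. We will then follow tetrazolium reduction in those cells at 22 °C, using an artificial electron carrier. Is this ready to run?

**Solution.** Every measured cell carries a probe in the structure being tested, so any disturbance will pass for normal behaviour. The dye corresponds to the indicator, and SDH activity to excitability. The analogy cannot give the direction, but experience with human airway smooth muscle suggests that our reference value could be too low.

In those cells, this loading lowers maximal SDH activity despite washing and the carrier. Fibroblasts therefore need a pilot first. Label with matrix-targeted GFP for 24 hours, which leaves airway cell activity detectably unchanged. Compare 20–30 labelled, imaged fibroblasts with as many unlabelled ones, and proceed if their rates agree. Keep that label throughout, because GFP gives higher volume densities than MitoTracker Red.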